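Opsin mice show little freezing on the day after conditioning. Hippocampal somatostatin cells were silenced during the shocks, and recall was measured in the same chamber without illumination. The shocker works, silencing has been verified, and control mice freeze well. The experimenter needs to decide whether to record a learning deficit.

The memory may be absent, or it may emerge only when the same cells are silenced again. An unlit test cannot distinguish these causes.

1. Schedule shock-free sessions in both the training chamber and an unfamiliar one, counterbalancing which comes first. Somatostatin silencing can trigger freezing in unfamiliar surroundings, but limited evidence suggests that low-frequency cortical stimulation needs the training chamber.
2. Leave the laser off for two minutes, on for three and off for two. Match the fibers, wavelength and power to conditioning.
3. Calculate each animal's change in percent freezing from the opening period to the lit period. Plot 30-second bins, expecting any rise within about a minute.
4. Run the same sessions on identically trained fluorophore-only mice and on opsin mice shocked without light.

A reversible rise confined to paired opsin mice, in either chamber, means that fear was stored. A rise without pairing suggests a direct behavioral effect. Low freezing throughout fits impaired formation or consolidation without proving it. Laboratories disagree on how reliably freezing returns, so confirm it on your own setup.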